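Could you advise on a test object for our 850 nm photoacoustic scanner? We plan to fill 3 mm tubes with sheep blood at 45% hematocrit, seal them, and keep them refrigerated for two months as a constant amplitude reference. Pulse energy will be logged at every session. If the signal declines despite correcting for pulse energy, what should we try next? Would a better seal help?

Your reference assumes that keeping the same material inside a container keeps its response the same. Yet a turbid material can change internally. When its pigment escapes from particles into the surrounding liquid, the signal can shift, possibly because light scatters less and travels a different path.

Stored red cells gradually burst, and no seal prevents that. If your tubes dim for this reason, you could mistake their aging for a failing detector.

In concentrated human blood, near-infrared amplitude falls with lysis even when all the hemoglobin remains, by roughly a quarter to a third at 30% lysis. Apparent hemoglobin effectively tracks the intact cells. For sheep blood on your scanner this is only a suspicion, so test it next.

Mix fresh blood with its own fully lysed, clarified portion to give 0, 10, 20 and 30% lysis. Confirm equal total hemoglobin by a separate assay, match oxygenation, and scan in identical tubes. Also compare an old tube's spun hematocrit with its starting value. If that cell loss predicts the dimming on your curve, use freshly prepared intact cells for each session.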